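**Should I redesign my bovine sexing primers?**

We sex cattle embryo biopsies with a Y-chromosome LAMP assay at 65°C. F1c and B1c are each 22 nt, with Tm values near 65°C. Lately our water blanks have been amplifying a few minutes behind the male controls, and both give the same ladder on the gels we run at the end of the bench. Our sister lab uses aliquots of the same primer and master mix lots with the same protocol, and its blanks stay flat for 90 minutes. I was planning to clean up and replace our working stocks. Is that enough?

**Best answer**

Yes, that is the right plan. Redesign is useful when the primers generate background themselves. That kind of signal follows the primer set into a clean room, survives a change to fresh reagents and tends to smear on a gel. In that case, it is worth screening inner primers with both F1c and B1c shortened from their 5′ ends to about 12-17 nt.

Your sister lab, however, gets flat blanks from the same lots under the same conditions. The trouble is therefore local, and the matching ladders point to real target sequence in your blanks, most likely amplicon released when you opened tubes for gels.

Discard opened water and working aliquots. Clean benches, racks and pipette exteriors with fresh dilute bleach, then wipe them with water. Set up with filter tips in a room that never sees amplified product, and keep finished tubes closed. Before testing more embryos, run about 20 blanks alongside male controls. If any blank amplifies, swap in clean reagents and equipment one item at a time to find the source. Keep your present primer design.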